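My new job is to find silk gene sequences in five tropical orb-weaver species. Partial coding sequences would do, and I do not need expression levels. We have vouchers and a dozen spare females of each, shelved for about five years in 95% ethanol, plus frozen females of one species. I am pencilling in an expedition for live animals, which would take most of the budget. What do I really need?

Collecting afresh is standard, but it overlooks our jars. Cobweb and huntsman spiders can yield RNA after years in 95% ethanol at room temperature, with good extracts giving thousands of genes. Orb-weavers might too. I will sacrifice a few spares beside a frozen female of the same species: grind whole, extract with TRIzol, screen the electrophoresis traces and sequence amplified cDNA. At equal depth, I will compare complete conserved (BUSCO) genes, orthologs and silk transcripts. If only the frozen female delivers, I travel. If the spares come close, I try the other four species first.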